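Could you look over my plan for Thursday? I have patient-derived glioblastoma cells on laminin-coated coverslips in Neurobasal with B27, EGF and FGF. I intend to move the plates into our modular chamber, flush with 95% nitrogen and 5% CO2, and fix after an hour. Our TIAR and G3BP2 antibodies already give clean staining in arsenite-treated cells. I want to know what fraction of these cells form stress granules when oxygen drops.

Sodium pyruvate can prevent hypoxia-induced stress granules, and Neurobasal contains about 0.23 mM. Moving your plates straight into the chamber could therefore make responsive cells look unresponsive. Your arsenite control only validates the staining.

About an hour beforehand, rinse the coverslips and switch to serum-free, high-glucose DMEM with glutamine and no pyruvate. Do the same for normoxic controls. Remove half the medium just before hypoxia, flush for ten minutes to get below 1% oxygen, and allow one hour in total. That can be enough for most cells to respond. Fix immediately, since granules dissolve within 15–30 minutes in air.

Score cytoplasmic foci carrying both markers in about ten fields and at least 100 cells per condition, in triplicate. Report the percentage of positive cells and the granules per positive cell.

The evidence for this effect is narrow, so make Thursday a pilot. Run growth medium, pyruvate-free DMEM, and that DMEM plus 1 mM pyruvate, each in hypoxia and normoxia. The add-back distinguishes losing pyruvate from losing your supplements.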